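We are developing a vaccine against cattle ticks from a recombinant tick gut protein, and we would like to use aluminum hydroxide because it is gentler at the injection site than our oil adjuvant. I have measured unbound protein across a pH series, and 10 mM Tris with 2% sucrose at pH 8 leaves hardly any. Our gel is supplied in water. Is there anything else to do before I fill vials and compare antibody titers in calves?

Yes, add salt. Thorough binding does not guarantee a good response, and alum at very low ionic strength may lose to the oil unnecessarily. Ionic strength is ½Σcz², summed over ion concentrations c and charges z, and your buffer provides only about 5 mM before the gel dilutes it.

Aim for 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8 in the filled vial. Make sure the protein neither precipitates nor loses its conformational epitopes, and measure binding again. Three quarters bound is workable, while mostly unbound is a warning. Mix and hold every batch identically, checking that sedimentation looks the same.

Then let the calves' antibodies choose the formulation. Keep aluminum constant across low, middle and high antigen doses spaced tenfold apart, include plain protein, and compare with the oil after the primer and each booster.

The case for salt rests on limited mouse evidence with another antigen, so include your current buffer to test it in cattle. If calf numbers permit just one alum group, give it the salted version.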